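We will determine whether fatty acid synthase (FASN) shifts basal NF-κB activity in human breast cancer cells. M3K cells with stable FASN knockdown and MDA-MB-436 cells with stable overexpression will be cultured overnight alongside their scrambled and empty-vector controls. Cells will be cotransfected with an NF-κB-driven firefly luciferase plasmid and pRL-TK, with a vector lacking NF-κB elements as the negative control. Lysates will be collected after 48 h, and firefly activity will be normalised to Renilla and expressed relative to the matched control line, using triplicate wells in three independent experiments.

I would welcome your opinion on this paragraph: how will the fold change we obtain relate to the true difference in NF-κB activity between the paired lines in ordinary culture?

The reporter measures transfected cells, so the first question is whether transfection disturbs the basal state. Plasmid DNA and delivery reagents can activate NF-κB, and an equal added signal in both lines would pull their ratio towards one. However, reducing a true twofold difference to 1.5-fold would require an addition as large as the control's entire basal activity. By 48 hours, acute transfection stress should have largely subsided, and firefly luciferase turns over within hours, so little of that early signal remains. Some DNA sensing may persist, but each pair shares its background and treatment, making modest compression likelier than a spurious difference.

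Normalisation is the other consideration. FASN could alter membrane composition and plasmid uptake, but cotransfected Renilla corrects for that. A false twofold result would require FASN to change Renilla output per plasmid twofold without similarly affecting firefly. There is no particular reason to expect this, and a corresponding shift in the firefly-to-Renilla ratio of the vector lacking NF-κB elements would flag it. That vector also shows how much of the signal is independent of NF-κB.

The fold change should therefore give the direction and approximate size of the true difference in basal NF-κB transcriptional activity within each pair, perhaps slightly compressed towards one. The paragraph is sound as written, with the negative-control signal subtracted if it is an appreciable fraction of the reporter signal. Opposite shifts with knockdown and overexpression would support attributing the difference to FASN.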